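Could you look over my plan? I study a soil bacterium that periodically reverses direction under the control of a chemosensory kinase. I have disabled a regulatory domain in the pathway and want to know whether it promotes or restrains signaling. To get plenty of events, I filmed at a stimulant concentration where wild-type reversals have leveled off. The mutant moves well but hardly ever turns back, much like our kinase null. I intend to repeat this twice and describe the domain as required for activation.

That description could give the domain the opposite of its real role. Switching frequency need not rise steadily with kinase activity. A cell that has lost a brake can switch more than wild type under weak stimulation, yet nearly stop under strong stimulation, apparently from too much signal. At your dose, a lost brake and a lost activator can look identical, however often you repeat the experiment.

1. Titrate first, because this matters most. Run wild type, mutant and kinase null from zero stimulant through the wild-type plateau, sampling closely around half the plateau dose. A lost activator should leave the mutant low throughout. A curve that starts above wild type and then drops below it points to a lost brake. Do not force a saturating fit. Find any crossover and compare strains on both sides.

2. Weaken the pathway in the mutant by deleting a nonessential amplifier, and retest at the high dose beside the amplifier single mutant. If signal was excessive, switching should return. If it was insufficient, reducing it further should give no rescue.

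3. Exclude toxicity by using a hyperactive receptor in place of the chemical. Excess signaling predicts frequent reversals with that receptor alone, but few once your mutation is added.

4. Verify events in all these experiments, since stick-slip movements can mimic reversals and blur the difference between a low rate and the null. Image about every 15 seconds for at least 10 minutes per cell. Count only direction changes in which a polarity marker switches poles, and divide by tracked time.

This inversion occurs in FrzE receiver mutants of Myxococcus xanthus. Even there, over-signaling is inferred from genetics and its mechanism is unresolved. For your organism, treat it as a possibility, and let the titration and rescue decide how you describe the domain.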